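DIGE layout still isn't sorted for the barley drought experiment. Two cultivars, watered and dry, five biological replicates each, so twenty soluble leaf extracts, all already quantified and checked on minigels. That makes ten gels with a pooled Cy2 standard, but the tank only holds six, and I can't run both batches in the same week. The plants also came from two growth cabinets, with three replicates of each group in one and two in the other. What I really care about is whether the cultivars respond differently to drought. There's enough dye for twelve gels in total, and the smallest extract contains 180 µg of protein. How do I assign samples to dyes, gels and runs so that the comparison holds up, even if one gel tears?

Run one cabinet per batch, with six gels for the three-replicate cabinet and four for the other. Cabinet and run effects then fall into one block. You can't separate them, but you don't need to, because all four groups are equally represented in each.

Divide the samples into five sets, each containing one extract per group from the same cabinet. Each set takes two gels, one pairing watered and dry cultivar A, and the other pairing watered and dry cultivar B. Run sets 1 to 3 first, then sets 4 and 5. In sets 1, 3 and 4, label watered with Cy3 and dry with Cy5, and reverse this in sets 2 and 5. The three-to-two imbalance is identical in both cultivars, so dye bias cancels when you compare their responses. Randomise extracts to sets within each cabinet, and gels to tank positions.

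Use 50 µg per channel with 400 pmol of dye. Make the whole standard now from 35 µg of each extract, giving 700 µg, enough for twelve gels with some spare. Your smallest extract retains 145 µg, which covers its gel and a repeat. Store single-use aliquots at −80 °C and label each batch just before running, using fresh anhydrous DMF for reconstitution.

For each spot, calculate the log ratio of dry to watered on each gel, then fit cultivar, batch and dye orientation. The cultivar term tests your question of whether the drought responses differ. Apply false discovery rate correction across spots.

Keep the remaining dye for the two empty places in run two. If a first-run gel tears, repeat it there with the same dye orientation, which is why the six go first. A tear in run two still leaves four replicates against five, so the comparison survives even without a rerun.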